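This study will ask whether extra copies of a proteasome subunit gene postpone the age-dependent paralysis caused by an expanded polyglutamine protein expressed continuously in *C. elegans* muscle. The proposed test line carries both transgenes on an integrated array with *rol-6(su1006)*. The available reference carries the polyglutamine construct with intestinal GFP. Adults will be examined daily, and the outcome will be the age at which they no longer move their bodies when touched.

The primary comparison will be restricted to strains with a common co-injection marker. In the temperature-inducible muscle Aβ42 assay, Rollers paralyze later than intestinal GFP strains with the same construct, which can mimic protection. Support for that delay is anecdotal, and it may or may not carry over to polyglutamine. We therefore won't presume that a gap between the proposed lines reflects the proteasome gene.

1. We will pair the test line with a Roller line carrying the polyglutamine construct alone, if one is available. Any new line will receive the marker of its reference.
2. Each pair will be grown and scored together in independent repeats. We will compare paralysis curves within each repeat and require a consistent difference.
3. We will measure total polyglutamine protein in age-matched young adults, including aggregated material, and normalize to total protein. Separately integrated arrays can differ in copy number and insertion site, so a shared marker does not ensure equal expression. Pairs with unequal levels will be treated as confounded. Equal levels will be taken to apply only to the age sampled.
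4. We will repeat the key comparison in an independent GFP-marked pair and check that the effect has the same direction.

If a matched control would have to be built from scratch, we will first seek existing Roller and GFP lines that carry only the polyglutamine construct, then score them side by side and measure their expression. Should they paralyze together at similar protein levels, the marker probably matters little in those lines, and we will retain them. Should a gap track protein levels, we will choose lines matched for both expression and marker. Should a gap remain at equal expression, or should no such lines exist, we will build the matched control before attributing any benefit to the proteasome subunit.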